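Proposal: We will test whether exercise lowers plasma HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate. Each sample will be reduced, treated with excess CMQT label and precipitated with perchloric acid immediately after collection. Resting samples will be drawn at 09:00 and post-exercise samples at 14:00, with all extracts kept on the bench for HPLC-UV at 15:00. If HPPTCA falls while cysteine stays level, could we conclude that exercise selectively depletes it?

Review: Most readers will worry that unstable HPPTCA decays in stored plasma, but every sample here is processed at once. My concern is that the two groups spend unequal times in contact with unspent reagent. A step that looks final need not end the chemistry, and wherever it doesn't, older preparations contain more product. The protein partners SpyCatcher and SpyTag, for instance, can apparently keep bonding after being boiled in detergent, possibly through refolding, so stored samples look better coupled.

Here the product is the derivative that the detector sees. Resting extracts get nearly six hours to make it, and post-exercise extracts less than one. That alone would produce an apparent fall, so no depletion could be inferred.

Specifically, leftover CMQT labels HPPTCA only slowly after acidification, probably because acid must first open its ring. The peak rises for about five hours at room temperature, then is stable for at least 48. Cysteine is labelled within minutes, so its steadiness offers no reassurance. Please give every sample and calibrator five hours in acid before centrifuging, without chilling, neutralising or removing CMQT. Confirm the plateau with hourly and next-day injections of one preparation, and run both groups the following morning.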